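Liquid culture of black pepper embryos is meant to supply plants that will live in soil. With sucrose, most embryos become plantlets, but their taproots are weak and many die after potting. Glucose gives much better survival, for reasons still unproven, and counting plantlets hides most of that difference.

Protein designers graft binding motifs onto small helical scaffolds. The product can be folded and heat-stable yet bind poorly, possibly because its helices are misaligned. A distant crosslink can help greatly, but only a binding assay reveals this. In both fields, an intermediate success flatters the final product.

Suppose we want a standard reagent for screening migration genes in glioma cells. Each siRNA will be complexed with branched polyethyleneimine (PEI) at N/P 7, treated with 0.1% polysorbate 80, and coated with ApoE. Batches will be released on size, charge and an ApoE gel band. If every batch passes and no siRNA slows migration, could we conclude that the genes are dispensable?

No claim about genes follows from criteria that stop at manufacture, because later steps can fail without disturbing them. A released batch is our unpotted plantlet or folded scaffold, and silencing is our survival or binding. We would overestimate delivery and discard genes that were never silenced.

Here the troublesome ingredient is known. Polysorbate precoating suits solid nanoparticles, but removes about nine-tenths or more of polyplex uptake, despite normal size and charge and increased ApoE binding. The complexes possibly disintegrate in medium. Unlike the pepper's sugar, the surfactant needs no replacement.

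1. Form polyplexes in 10 mM HEPES, pH 7.2, for 30 minutes.
2. Omit polysorbate, and add ApoE to 12.5 µg/mL for one hour at room temperature.
3. Release batches on cellular uptake, and verify knockdown before interpreting migration.
4. Expect little gain with PEI, and possibly no significant knockdown. If so, try a hydrophobic polymer, which benefits more from direct coating.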